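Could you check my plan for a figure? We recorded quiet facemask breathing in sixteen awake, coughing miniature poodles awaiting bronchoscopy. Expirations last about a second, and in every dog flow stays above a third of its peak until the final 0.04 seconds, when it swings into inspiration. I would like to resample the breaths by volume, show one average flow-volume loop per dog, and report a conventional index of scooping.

Your plan suits these recordings. Volume resampling misleads when a dog empties early and then exhales slowly for a long time, as can happen in severe bronchial collapse. Your poodles maintain substantial flow almost until inspiration, so there is no tail to lose.

Check the zero, select five to ten steady breaths per dog, interpolate each limb at equal percentages of tidal volume, and average. Report the median of peak expiratory flow divided by mid-volume expiratory flow. Keep the bronchoscopy appointments, since unremarkable breathing cannot rule out collapse.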